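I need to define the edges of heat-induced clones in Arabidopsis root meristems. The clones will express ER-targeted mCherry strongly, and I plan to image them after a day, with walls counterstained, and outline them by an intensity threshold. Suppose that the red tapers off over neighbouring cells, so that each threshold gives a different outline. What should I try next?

Your outline assumes that a gene product stays where it originates. Anything that accumulates elsewhere will suggest a source there too, and measuring its brightness more carefully won't reveal the mistake. People who locate genes by their RNA meet this with H19, whose transcript can form a convincing spot well away from either gene copy in fetal muscle, possibly because it migrates. They need a second kind of evidence to place the gene.

For you, the clone is the origin and the taper may be displaced product. A generous threshold would enlarge the clones and make an all-or-none switch look graded.

Try scoring where the red lies inside each cell. Constructs for ER-targeted mCherry can also make untargeted mCherry, for reasons not yet settled, and this diffuses through plasmodesmata. No established intensity cutoff removes it. Zoom in on the taper, set the exposure there, and take thin sections through the nuclei. Include cells with a distinct ER mesh and a hollow-looking nucleus. Mark those with only filled nuclei and cytoplasm as probable recipients. To confirm the edge, induce ER-targeted CFP in the same clones, which at similar sensitivity should stop where the red mesh does.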